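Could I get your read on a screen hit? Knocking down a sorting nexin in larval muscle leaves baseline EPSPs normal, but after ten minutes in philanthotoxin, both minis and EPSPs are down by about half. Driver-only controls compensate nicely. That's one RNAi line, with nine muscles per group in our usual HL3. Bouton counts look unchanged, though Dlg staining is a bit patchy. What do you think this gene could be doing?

My best guess is that it recycles something the muscle needs for retrograde signalling. Minis and EPSPs halving together means quantal content hasn't risen, so this looks like blocked presynaptic homeostasis. Muscle Rab11 and class II PI3K are already implicated, and Sema2b or Multiplexin would be candidate cargoes. Alternatively, the patchy Dlg could reflect a disorganised postsynapse that disrupts signalling indirectly.

With one line, first exclude an off-target effect using a non-overlapping RNAi or mutant, plus a UAS-only control. Aim for twelve muscles from at least six larvae per group. Test at both 0.4 and 1.5 mM calcium, clamping at the latter, since some blocks disappear in higher calcium.

If it holds, stain for Rab11, GluRIIA and Dlg. Altered endosomes with normal receptor fields would favour recycling.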